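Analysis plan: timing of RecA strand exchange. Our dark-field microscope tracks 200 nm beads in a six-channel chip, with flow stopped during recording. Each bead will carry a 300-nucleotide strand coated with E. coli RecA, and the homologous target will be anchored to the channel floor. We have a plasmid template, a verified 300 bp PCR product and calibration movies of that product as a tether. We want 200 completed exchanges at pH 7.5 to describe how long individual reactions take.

Most people would first anchor the PCR product as it is. However, short, blunt, immobilized duplexes hardly exchange at pH 7.5 without applied force, whatever the optics. We will therefore leave both ends of the target single-stranded, which probably eases invasion and should make about 10–20% of encounters stable.

1. The anchored strand will be 300 nucleotides long, fully complementary to the invader and attached by its 5′ end. A 226-nucleotide outgoing strand will cover its middle, exposing 37 nucleotides on each side.
2. Each of the three strands will come from its own PCR, with nested primers for the outgoing strand. The unwanted strand will be primed with a 5′-phosphorylated primer and removed with lambda exonuclease.
3. We will gel-purify the strands, anneal the target and gel-purify it again, because bare anchored strands could catch beads without exchange.
4. Beads will go on the invader's 5′ end. Filaments will be preformed at pH 7.5 with 2 µM RecA, 2 mM ATP and ATP regeneration.
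5. We will record for 15 minutes and wash. Efficiency will be surviving tethers divided by encounters longer than 200 ms. Only tethers whose Brownian motion matches the full-duplex calibration will count as products.
6. The number of fields will be 200 / (encounters per field × 0.15 × 0.65), until pilot values replace the assumed efficiency and product fraction.
7. Channels without RecA, with heterologous DNA or with ADP should give only a few percent stable tethers. We will confirm displacement separately with beads on the outgoing strand, expecting about two-thirds to leave within two hours, well above controls.

These expectations rest on limited evidence, so the pilot must check them on our chip. Because exchange may begin by RecA-assisted annealing to a tail, we will draw no conclusions about initiation within intact duplex.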